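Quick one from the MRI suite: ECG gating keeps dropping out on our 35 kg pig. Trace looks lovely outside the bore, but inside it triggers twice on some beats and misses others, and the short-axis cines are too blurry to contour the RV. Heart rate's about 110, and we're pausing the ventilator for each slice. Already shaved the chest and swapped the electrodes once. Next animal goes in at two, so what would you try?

My best bet is the magnetohydrodynamic effect: blood moving through the field enlarges the apparent T wave, so the scanner triggers on it and can miss the next R wave. I'd change the electrode positions first and have pulse gating ready.

Watch the trace at isocenter with nothing running. If it's already bad, move the electrodes into a tight cluster, about 8 to 10 cm apart, over the sternum and left chest behind the elbow. A pig's electrical axis differs from ours, so try a base-to-apex orientation and pick the lead with the largest R relative to T. Scrub with abrasive gel and dry the skin, since shaving alone leaves poor contact. Use vector ECG mode and redo the learning phase with the table out and the pig still.

If it only fails during scanning, suspect gradient interference. Twist the leads together, run them straight along the bore without loops, and pad and tape them down, then try a gentler gradient mode. If trouble starts late in each pause, look for real ectopic beats and check oxygenation, CO2 and anesthetic depth.

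Give this fifteen minutes, then switch to the pulse oximeter on a warm tail, ear or tongue. Retrospective pulse gating is fine for RV volumes, but the trigger arrives late, so choose end diastole by cavity size rather than taking the first frame. Real-time cine is the last resort, with less precise contours.

At 110 beats per minute your RR interval is about 545 ms, so an adult protocol can blur even with perfect gating. Use around 8 to 10 lines per segment for a true temporal resolution near 30 ms, reconstruct 25 phases, and set arrhythmia rejection to about 20% either side. Keep pauses to roughly 15 seconds at end expiration, and check the capnogram for breathing efforts.

For the two o'clock pig, test one midventricular cine before starting the stack, and photograph the electrode layout that works.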